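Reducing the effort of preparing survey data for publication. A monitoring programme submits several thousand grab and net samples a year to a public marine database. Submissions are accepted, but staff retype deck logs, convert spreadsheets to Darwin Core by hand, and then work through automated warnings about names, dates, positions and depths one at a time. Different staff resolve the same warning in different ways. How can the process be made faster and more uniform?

Build one scripted route from a standard entry template to Darwin Core, governed by a shared rulebook for warnings.

Start by tallying last year's warnings and agreeing one response to each common type. Store decisions in lookup tables, including names mapped to WoRMS AphiaIDs, so each is made once. Have one person settle new cases in batches.

Replace retyping with a tablet form, or a locked spreadsheet if tablets are impractical, using pick lists, ISO dates, GPS positions and range checks. Give each sample a permanent identifier that follows it into the laboratory.

An R script can then generate the event, occurrence and measurement tables and check them with worrms and obistools before submission. Preserve original values, and trial it on one previously accepted cruise before switching over.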